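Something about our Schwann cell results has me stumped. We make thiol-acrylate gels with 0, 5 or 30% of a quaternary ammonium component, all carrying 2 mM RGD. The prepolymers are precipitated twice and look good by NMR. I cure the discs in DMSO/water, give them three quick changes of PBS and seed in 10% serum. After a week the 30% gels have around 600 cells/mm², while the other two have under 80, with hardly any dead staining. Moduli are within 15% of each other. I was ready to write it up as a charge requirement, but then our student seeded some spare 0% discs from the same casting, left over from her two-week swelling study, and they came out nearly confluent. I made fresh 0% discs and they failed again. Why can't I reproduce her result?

Her discs had a two-week wash, and yours had three quick rinses. My best bet is that fresh discs release something that her swelling study removed. DMSO comes first, since it takes hours to diffuse out of a millimetre-thick gel, followed by unbound polymer, catalyst or initiator and unreacted thiol or acrylate species. Clean prepolymer NMR says nothing about what remains after curing, and sparse dead staining doesn't exclude toxicity, because detached cells leave with the medium.

Uncoupled RGD is the other strong candidate. Free peptide competes for integrins and blocks attachment without directly killing cells. In either case, the 30% gels could hide the problem by holding cells through charge and adsorbed serum protein, or by swelling more and clearing faster.

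Less likely, two weeks of swelling and ester hydrolysis changed the gel itself. Measure the modulus of soaked discs, and ask what she soaked them in, since any serum would also have coated them.

Split one 0% casting between your usual rinses, a three-day wash and her exact protocol, staggering the seeding and including a plastic control each time. For the wash, use at least 50 gel volumes of sterile PBS on a rocker, changed twice daily. If she disinfected with ethanol, try that step on some rinsed discs too, since it may also extract residues. Count attached cells at 4 and 24 hours as well as day 7. Meanwhile, soak fresh discs in your usual volume of medium for 24 hours and use that medium to seed cells on plastic. Poor attachment or growth there points to a leachable, although a normal result won't fully exclude free RGD.

Three days may not be enough, so extend the wash until counts on the 0% gels plateau, then adopt it for every formulation. If only her protocol works, compare two weeks in PBS with a short wash plus overnight serum to separate ageing from protein coating.

Hold off on claiming a charge requirement until you have compared all three compositions, both rinsed and fully washed. Check spreading too, since cells can stay rounded after numbers recover. If the 0 and 5% gels catch up, as her result suggests they will, these cells don't need the charge under your culture conditions.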